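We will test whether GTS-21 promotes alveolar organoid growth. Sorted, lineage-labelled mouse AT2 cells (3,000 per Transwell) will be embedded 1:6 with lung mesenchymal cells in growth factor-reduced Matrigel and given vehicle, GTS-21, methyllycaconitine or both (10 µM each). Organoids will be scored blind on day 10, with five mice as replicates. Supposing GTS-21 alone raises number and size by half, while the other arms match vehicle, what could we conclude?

Each insert holds about 18,000 mesenchymal cells alongside the 3,000 AT2 cells, and both populations see the drugs. Small molecules cross a millimetre of gel in roughly an hour, which is negligible against ten days. Mesenchymal cells supply signals that strongly control AT2 growth, so a modest change in their output could plausibly give a 50% increase. Methyllycaconitine would block α7 receptors on either population, and the lineage label shows only which cells formed the organoids. This leaves the responding cell open, although it does not undermine the growth effect you set out to test.

The antagonist concentration also deserves thought. Methyllycaconitine binds α7 at roughly nanomolar concentrations, whereas GTS-21 acts in the micromolar range, so equal doses should give a thorough block. At 10 µM, however, it can also inhibit other nicotinic subtypes. Since it matches vehicle on its own, general toxicity is an unlikely explanation for the reversal, and α7 remains the most likely shared target.

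Drug supply is unlikely to be limiting. Roughly 0.5 mL of medium contains 5 nmol of each compound, vastly more than the receptors on 21,000 cells could bind, and routine medium changes would replenish it. The α7 channel desensitises within a second or so, but that would tend to weaken a response and could not create an antagonist-sensitive increase.

You could conclude that GTS-21 increases the formation and size of AT2-derived organoids in this co-culture through a methyllycaconitine-sensitive receptor, most likely α7. The antagonist-only result also suggests that baseline growth needs little of this signalling. The experiment answers your stated question, but it does not show that the drug acts directly on AT2 cells. To make that further claim, delete Chrna7 separately in the AT2 cells and the mesenchyme, and see which deletion abolishes the response.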